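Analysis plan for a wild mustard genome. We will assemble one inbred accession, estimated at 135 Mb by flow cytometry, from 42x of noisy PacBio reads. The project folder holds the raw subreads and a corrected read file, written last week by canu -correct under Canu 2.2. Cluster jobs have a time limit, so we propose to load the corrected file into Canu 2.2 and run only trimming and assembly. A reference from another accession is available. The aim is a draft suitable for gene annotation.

The corrected file came from Canu's own correction stage. Starting at trimming is risky when an outside program has replaced that stage. With CONSENT reads and a genome of this size, Canu can lose an order of magnitude in contiguity and a large share of the sequence. Here nothing has been replaced. Correction, trimming and assembly run as separate jobs make up the ordinary Canu pipeline from raw reads, so we will proceed as proposed and keep last week's work.

1. We will confirm from the log that the correction job finished, and record the corrected coverage.
2. We will trim the reads with `canu -trim -p mustard -d trim genomeSize=135m -corrected -pacbio mustard.correctedReads.fasta.gz`.
3. We will assemble them with `canu -p mustard -d asm genomeSize=135m -trimmed -corrected -pacbio trim/mustard.trimmedReads.fasta.gz`, leaving the error thresholds at their defaults.
4. We will align the raw subreads to the contigs and polish the consensus, because remaining insertions and deletions would disrupt gene models.
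5. We will report total length and length in contigs over 50 kb alongside the 135 Mb estimate. Both should approach it, allowing for uncertainty in flow cytometry and for repeats that the reads cannot resolve.
6. We will calculate NGA50 and count misassemblies against the available reference. Some apparent breaks may be true differences between accessions, so we will inspect read alignments at the largest ones.
7. We will check base accuracy and the completeness of conserved genes, and archive the commands and software versions with the assembly.

The polished contigs will go forward to annotation once these routine checks are satisfactory. No cluster time is budgeted for restarting from the subreads, as that would only repeat a stage that Canu has already completed.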